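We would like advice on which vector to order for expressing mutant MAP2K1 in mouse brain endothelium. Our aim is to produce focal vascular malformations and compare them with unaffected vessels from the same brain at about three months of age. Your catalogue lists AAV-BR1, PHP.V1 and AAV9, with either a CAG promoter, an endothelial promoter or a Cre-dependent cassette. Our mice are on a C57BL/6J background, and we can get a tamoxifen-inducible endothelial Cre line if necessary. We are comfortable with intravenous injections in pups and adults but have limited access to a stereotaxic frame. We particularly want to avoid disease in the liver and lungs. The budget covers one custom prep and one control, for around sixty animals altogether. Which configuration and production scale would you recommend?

I'd order AAV-BR1 with a CAG-driven, Cre-dependent mutant MAP2K1 cassette and use your inducible endothelial Cre line. BR1 favors brain endothelium, while Cre dependence limits expression in neurons and hepatocytes. Choose Slco1c1-CreERT2 if available, since Cdh5-CreERT2 is also active in lung and liver vessels.

Include a tag or reporter to distinguish transduced from unaffected vessels, and make the control the same vector carrying only the reporter.

For scale, request about 1e13 vector genomes (vg) of mutant and 5e12 of control, purified for in vivo use, at 5e12 vg/mL or higher in small aliquots. That covers sixty mice at up to 1e11 vg each, with a reserve.

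Low intravenous doses should give scattered lesions with normal vessels between them, without stereotaxy. Pilot 1e10, 3e10 and 1e11 vg in three mice each at four to five weeks old. Start tamoxifen a week or two later, typically 75 mg/kg daily for five days, in controls too. Examine brain, liver and lungs at three months, as MAP2K1 may behave differently from the better characterized KRAS models.

If lesions are crowded or mice die early, step down tenfold at a time, since a few lesions need only rare transduction events. Pups may need far less (around 3e7 vg for Cre-dependent PHP.V1-KRAS at P5), so they would need their own pilot with your vector.

The alternatives suit different needs:

- BR1 with plain CAG avoids breeding, but risks more off-target expression.
- BR1 with an endothelial promoter also avoids Cre, although expression is usually weaker.
- Local injection is better if you need one lesion at a known site.

I'd avoid systemic AAV9 and PHP.V1 because both transduce more broadly.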